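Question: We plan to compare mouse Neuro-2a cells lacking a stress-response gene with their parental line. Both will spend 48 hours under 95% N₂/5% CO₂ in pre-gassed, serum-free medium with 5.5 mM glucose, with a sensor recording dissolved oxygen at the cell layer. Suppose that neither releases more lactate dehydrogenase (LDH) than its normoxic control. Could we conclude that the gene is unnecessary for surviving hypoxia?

Best answer: Most people would ask whether the cells were really hypoxic, but your sensor will settle that. Ask instead whether you are testing endurance in a system that has been relieved of its workload. When little energy is being used, even a deep cut in production may leave no deficit, and the frail look as sturdy as the strong.

You are removing oxygen, but also serum, which pushes cells to make protein at considerable cost in ATP. Fermenting glucose might pay for whatever activity remains. Both genotypes would then survive, and you could dismiss a gene that matters greatly during growth. All you could claim is that it was dispensable under conditions that injured nothing.

In a human neuroblastoma line, leaving out serum can prevent most of the damage from hypoxia with glucose present, apparently by reducing translation. For Neuro-2a this is only a suspicion. Reports conflict, and some non-neuronal tumour lines die more readily when serum is cut.

Run the parental cells with no serum and with 10%, in both atmospheres, for 24, 48 and 72 hours. Subtract matching cell-free blanks, and lyse separate wells for each condition's maximum LDH. Add a hypoxic serum group with 5 µg/mL cycloheximide, which should be spared if translation drives the injury. If damage depends on serum, compare your genotypes in the full 10%, at a time when the parental cells are only partly injured.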